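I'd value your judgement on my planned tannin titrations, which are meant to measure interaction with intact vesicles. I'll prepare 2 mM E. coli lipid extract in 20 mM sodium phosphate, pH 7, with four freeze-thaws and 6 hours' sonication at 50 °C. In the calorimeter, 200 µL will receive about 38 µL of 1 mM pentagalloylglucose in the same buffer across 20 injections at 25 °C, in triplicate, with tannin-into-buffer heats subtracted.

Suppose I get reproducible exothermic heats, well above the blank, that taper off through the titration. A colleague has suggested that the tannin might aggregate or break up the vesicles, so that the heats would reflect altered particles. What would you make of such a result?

The obvious reading is that pentagalloylglucose associates exothermically with the vesicles, and that less of each addition binds as the membrane fills. The blank takes care of dilution, including any tannin clusters coming apart as they leave the syringe.

For my suggestion to undo that, most of the heat would have to come from changing the particles, so let me check the amounts. You have 400 nmol of lipid in the cell and add about 38 nmol of tannin. That is roughly one tannin per 200 lipids after the first injection, and one per ten at the end. Dissolving a bilayer usually takes a real detergent at several times that final ratio, and pentagalloylglucose is a bulky polyphenol that should sit mainly among the headgroups. Wholesale breakup looks unlikely.

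Aggregation is more believable, because tannins can bridge neighbouring membranes. However, these vesicles carry negative charge from phosphatidylglycerol and cardiolipin, which helps keep them apart in a dilute buffer. Bridging also requires the tannin to bind first, and vesicles that stick together generally still have their bilayers. Some clumping could affect the exact shape of the late part of the curve, but it would itself be a consequence of the interaction you want to detect.

Then there is the timing. Your largest heats come first, when there is least tannin and the vesicles are closest to their original state. If disruption set in at some threshold loading, I would expect a bump, a kink or a change of sign partway through. A steady taper is what ordinary binding predicts.

So I don't think my objection changes the conclusion. I would report the result as an exothermic interaction of pentagalloylglucose with the lipid vesicles that diminishes as they become loaded, and I would run the titrations as you have planned.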